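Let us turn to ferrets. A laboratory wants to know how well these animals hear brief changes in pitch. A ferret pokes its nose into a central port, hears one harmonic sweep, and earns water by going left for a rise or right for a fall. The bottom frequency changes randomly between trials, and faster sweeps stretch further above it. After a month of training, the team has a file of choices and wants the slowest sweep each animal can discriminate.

What else could guide that choice? The ferret could go left whenever the sound is high. People do something similar, even when roving makes height useless. A steep fall begins very high, so it gets the "rise" response, and a fixed side bias cannot model that.

Whether your ferret does so needs checking. Plot each direction's accuracy against bottom frequency and speed. Look for opposite slopes against frequency, or falls getting worse as they steepen.

The better design, if the animal can learn it, plays a reference followed by a copy and a reversal in random order. Reward it for picking the odd one. Because all three share one frequency range, height points to neither spout.

Fit a Weibull curve against log speed for each target direction, convert the fitted accuracies to z-scores, and read off where they sum to 0.77. Keep lapse limits loose. That low criterion stays clear of imperfect plateaus, just as it does for children with cochlear implants. Those children need around 2.5 octaves per second, but you must bracket each ferret's range afresh.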